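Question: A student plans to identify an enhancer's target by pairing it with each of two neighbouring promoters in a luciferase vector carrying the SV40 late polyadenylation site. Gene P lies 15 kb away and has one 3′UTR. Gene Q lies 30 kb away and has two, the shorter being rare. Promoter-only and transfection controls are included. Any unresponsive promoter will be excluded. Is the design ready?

Model answer: The design gives different genes the same optimized component. Standardizing a step at full efficiency erases regulation at that step, and so biases a comparison against whichever candidate depends on it.

Here that candidate is Q, whose rare short isoform suggests a weak proximal polyadenylation site. Enhancers can boost mature mRNA through better cleavage at weak sites, without boosting transcription. Because SV40 processing is already nearly complete, Q could be excluded despite being a true target.

The student should therefore test Q's promoter in four constructs: with and without enhancer, each ending in either SV40 or about 100 bp surrounding Q's proximal site. After equimolar transfection, stimulation seen only with the proximal site would implicate processing. Before assigning targets, the student should perturb the endogenous enhancer under activating conditions and measure Q's isoform ratio as well as both genes' total mRNA.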